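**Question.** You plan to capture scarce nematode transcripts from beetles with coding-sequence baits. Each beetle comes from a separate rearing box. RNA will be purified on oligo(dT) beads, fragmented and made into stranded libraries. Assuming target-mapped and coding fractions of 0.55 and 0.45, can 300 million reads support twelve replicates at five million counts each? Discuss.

**Model answer.** Separate boxes remove the obvious concern about pseudoreplication.

The budget appears to trust capture to exclude an overwhelming background, which can persist and displace useful reads. From total RNA, a nematode may yield only 20-30% coding reads, with abundant multimapping rRNA, even where bacteria yield 90%. Findings differ among laboratories, and the mechanism is unknown.

Any such carryover needs plentiful rRNA in the library, however. Oligo(dT) purification is poly(A) selection, so most is already gone, and 0.45 is the appropriate starting value.

Each replicate needs 5 million / (0.55 × 0.45), or about 20 million reads. Twelve need roughly 240 million, leaving about 60 million towards duplicates. Proceed with twelve, checking the fractions in the ordinary pilot.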